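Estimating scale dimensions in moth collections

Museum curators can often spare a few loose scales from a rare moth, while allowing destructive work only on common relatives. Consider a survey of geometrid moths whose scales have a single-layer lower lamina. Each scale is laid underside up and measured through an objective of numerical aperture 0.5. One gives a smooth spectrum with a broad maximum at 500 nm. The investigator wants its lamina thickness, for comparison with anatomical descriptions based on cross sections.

Converting such a spectrum takes an optical calculation followed by an empirical correction. In nymphalid butterflies, lamina peaks and troughs typically occur 40–80 nm further toward red than cross sections predict. Simply inverting the film equation therefore overstates sectioned thickness by about 20–25 nm.

The reason is not established. A section tilted by 5° loses only about 1 nm of apparent thickness, removing the metal coating from the measurement increases the disagreement, and the index needed to remove it, near 1.75, is implausible for chitin. Agreement between laboratories is incomplete, and for moths the butterfly value is only a first estimate that the investigator must test.

First, confirm that the spectrum resembles that of a single film. Steep thickness gradients can erase the peak. Where pigment is suspected, immerse a spare scale in index-matched oil, which removes the structural color.

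Second, calculate the apparent thickness from d = λ(m + ½)/(2n·cosθ), with n = 1.56. Choose the integer order m from the shape of the whole spectrum. For this objective, the cosine of the internal angle θ averages about 0.975. A 500 nm maximum with m = 1 gives about 247 nm.

Third, subtract 20–25 nm. The provisional anatomical thickness is about 222–227 nm.

Fourth, calibrate on the common relatives. Record spectra across several thicknesses and section the same material. At each site, tilt the stage until the lamina's visible face changes from upper to lower, and gather at least twelve measurements from three scales per sample, treating cover and ground scales separately. Fit a thickness offset, verify it on specimens not used in fitting, and substitute it for the provisional one.

Finally, report both apparent and corrected values. The starting correction covers laminae of 90–260 nm and wavelengths of 400–700 nm. It has not been tested on multilayer or ridge reflectors, and it does not describe the color of an intact wing.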